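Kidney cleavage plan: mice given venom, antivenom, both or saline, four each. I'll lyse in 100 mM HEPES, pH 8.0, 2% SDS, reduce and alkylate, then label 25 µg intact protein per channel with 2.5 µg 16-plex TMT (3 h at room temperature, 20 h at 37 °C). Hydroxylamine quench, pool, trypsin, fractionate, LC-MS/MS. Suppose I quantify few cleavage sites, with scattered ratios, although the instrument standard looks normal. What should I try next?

Let's work backwards. A normal instrument standard tells us that the LC-MS/MS works, but it never passes through our labelling reaction. To quantify a cleavage site, we need its new N-terminus tagged before trypsin, so let's count tags and amines.

Our 25 µg of protein, at about 110 daltons per residue, contains roughly 230 nmol of residues. At about 6 percent lysine, that is around 14 nmol of amines before we add the N-termini. The 16-plex reagent is a little over 400 daltons, so 2.5 µg supplies about 6 nmol. We have roughly 0.4 tags per amine, when we need a severalfold excess. Even perfect coupling would leave most amines free, and hydrolysis will take a further share. The extra 20 hours cannot help once the reagent is spent.

Could something else consume it? HEPES and SDS are compatible, but a crude kidney lysate contains taurine and free amino acids, and leftover thiol reductant can compete too. Without a cleanup, these worsen the shortage and may do so differently in each mouse.

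That accounts for both symptoms. Most cleavage termini go untagged, and partial lysine labelling splits the rest among several peptide forms, because trypsin cuts at free lysines but skips tagged ones. Reporter signals become weak, and their ratios reflect each channel's labelling efficiency. We cannot take this as evidence that venom causes little cleavage.

So we should fix the labelling first. We can confirm the problem by searching the existing data with TMT as a variable modification on lysines and N-termini, using semi-specific trypsin. Then we take fresh lysate, reduce, alkylate, clean up the protein and redissolve it in amine-free denaturing buffer. We label each 25 µg with about 200 to 250 µg of fresh TMT, roughly a hundred times more, for one to two hours. Before quenching and pooling, we check a quenched, digested aliquot of each channel for better than about 95 percent lysine labelling.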